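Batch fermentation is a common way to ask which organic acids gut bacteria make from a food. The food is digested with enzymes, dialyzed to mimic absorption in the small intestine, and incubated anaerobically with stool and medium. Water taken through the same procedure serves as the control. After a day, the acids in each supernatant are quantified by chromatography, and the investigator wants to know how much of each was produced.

Production is a change over time, so every food needs its own starting measurement. Acids present in a food, or released during digestion, can persist through extensive dialysis. The water control lacks this contribution, so subtracting its endpoint credits the microbes with acid that arrived in the digest. An acid can even finish above the control while falling throughout the run.

Sample every vessel, including controls, immediately after inoculation. Centrifuge promptly and freeze the supernatants. For each acid and vessel, calculate ΔC = C(t) − C(0). The effect of the food is ΔC(food) − ΔC(control). Report it with the starting concentrations and the uncertainty across replicates.

This quantity reflects production minus consumption. Because formate and succinate can peak and then decline, also sample along the way, for example at 5, 10 and 16 hours.

Evidence on carryover is limited and supplies no general correction factor, so check your own preparations by assaying uninoculated digest. Endpoint subtraction is adequate only when measured starting differences are negligible beside the effect of interest.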